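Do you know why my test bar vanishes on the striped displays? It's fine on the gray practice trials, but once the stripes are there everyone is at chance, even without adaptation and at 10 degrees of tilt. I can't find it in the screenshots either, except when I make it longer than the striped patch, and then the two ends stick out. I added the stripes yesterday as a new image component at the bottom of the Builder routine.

The stripes are almost certainly being drawn on top of your bar. PsychoPy Builder draws components in the order listed, so the one at the bottom of the routine is drawn last and covers anything in the same place. That is why only the ends of a longer bar show.

Right-click the stripes component and move it above the bar in the routine, or choose "move to top". Check that the fixation point and any adapting bar are also listed below it. Then run a trial at 10 degrees and take a screenshot, where you should see the whole bar. If it is still hidden, look for a code component that draws the stripes or sets their autoDraw. Leave the stripes at full opacity, since making them transparent would alter the contrast of both stimuli.

If the bar is itself an image with a gray background, it will now cover the stripes with a gray rectangle, so use a transparent PNG or a Polygon component.

Discard the striped trials collected since yesterday. Before restarting, try a few unadapted trials to check that performance at 10 degrees is near perfect, as the stripes may still mask a faint bar and call for more contrast. Adding some striped trials to the practice block would catch this sort of problem early.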